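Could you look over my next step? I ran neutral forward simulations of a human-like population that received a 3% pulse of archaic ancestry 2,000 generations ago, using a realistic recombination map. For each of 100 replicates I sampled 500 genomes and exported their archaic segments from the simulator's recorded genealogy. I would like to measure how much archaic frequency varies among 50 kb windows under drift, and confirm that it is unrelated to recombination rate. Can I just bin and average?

Yes, bin and average at 50 kb as you propose. That resolution becomes unreliable when old, rare segments have to be inferred from sequence, because callers overlook short ones and do better where recombination is low. Your segments come from the recorded genealogy, so even the tiniest is counted and there is no detection step to distort them.

For each window, add up the archaic base pairs across all sampled haplotypes, then divide by the window length times the number of haplotypes. Take the window's recombination rate from the map you gave the simulator. Within each replicate, calculate the variance of frequency among windows and the correlation between frequency and rate.

Report the mean of each statistic across replicates. Its standard error is the standard deviation among replicates divided by √100. Use replicates for this because adjacent windows are linked.

Mean ancestry should be close to 3%, and the mean correlation should be close to zero, with individual runs falling on either side. You can read the variance directly as the effect of drift and sampling in your model.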